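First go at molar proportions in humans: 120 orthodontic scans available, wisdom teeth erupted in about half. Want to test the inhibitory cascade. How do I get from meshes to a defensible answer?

Test whether lower M2 size equals the average of M1 and M3 within each person. Your main weakness is that people with erupted wisdom teeth are a selected sample.

1. Confirm that ethics approval covers this use, then check records and existing radiographs to distinguish unerupted, extracted and congenitally absent M3s. Never enter missing teeth as zero.

2. Use one side per person, excluding crowns that are heavily restored, worn or partly covered by gum. Gum over the back of M3 mimics reduction.

3. In 3D Slicer or MeshLab, isolate each crown and orient it to its own occlusal plane. Export a scaled orthographic view, trace its area in Fiji, and record maximum length and width. Length times width is better for comparing with caliper studies.

4. Repeat 20 scans blind, ideally with a second observer, aiming for an intraclass correlation above 0.9.

5. Calculate M2's share of total molar area and, separately, length, with 95% confidence intervals. The prediction is one third, and you should set your tolerance beforehand. A smaller share means M3 exceeds its prediction. Report the direction for each measure, since neither is established as better. They may agree in humans, but width changing differently along the row could reverse the verdict.

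6. For each measure, plot M3/M1 against M2/M1 with the predicted line (slope 2, intercept −1). Keep this secondary, because the shared denominator creates correlation by itself.

7. Compare M1 size and M2/M1 between people with and without measurable M3s. Even if they match, limit your conclusion to erupted M3s, unless existing cone beam scans let you measure the others.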